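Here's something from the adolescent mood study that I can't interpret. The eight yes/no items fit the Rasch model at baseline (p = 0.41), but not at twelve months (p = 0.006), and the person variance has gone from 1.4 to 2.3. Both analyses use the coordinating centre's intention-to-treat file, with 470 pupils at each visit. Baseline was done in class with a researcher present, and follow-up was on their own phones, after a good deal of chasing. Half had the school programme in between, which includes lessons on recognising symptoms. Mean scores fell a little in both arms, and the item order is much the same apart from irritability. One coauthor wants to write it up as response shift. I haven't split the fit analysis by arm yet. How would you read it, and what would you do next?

My first suspicion is filled-in follow-up data. Having all 470 pupils at twelve months after a good deal of chasing is unlikely, and intention-to-treat files often contain imputed or carried-forward values. Depending on the method, these can produce both misfit and extra variance. In particular, filling in the likeliest answer for that pupil and item makes responses more predictable than the model allows, so a sound scale can fail even when the gaps are completely random. I would hold off on response shift and work in this order.

1. Ask the coordinating centre how many pupils actually answered, how gaps were filled, and for the raw items with imputation flags. Refit using observed responses only, and refit baseline in the same pupils. If the misfit and extra variance disappear, filling is the likely explanation. Compare the size of item misfit too, since a smaller sample alone can raise the p value. Gaps themselves can make a fit test reject somewhat too often, so cross-check on complete cases. If doubt remains, simulate Rasch data with your gaps, apply the centre's filling rule and see how often the test rejects.

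2. Split the observed data by arm. Response shift caused by the lessons predicts that irritability moves relative to the other items mainly in the programme arm. Test that arm by time interaction directly, anchoring on stable items and allowing for school clustering. Falling means in both arms do not settle it.

3. If both arms change alike, consider phone administration and ageing. Privacy can change what pupils admit, and chased pupils may tap the same answer throughout, inflating variance. Check completion times, identical answer strings, and early versus late responders. Comparing older and younger pupils at baseline gives a check on age. Mode is confounded with time, so isolating it would take a small randomised comparison of phone and classroom completion.

If irritability alone is responsible, give it a separate follow-up difficulty, by arm if needed, and see whether the treatment effect changes. If misfit is widespread, check residual correlations for dependent items or a second dimension. Increased variance by itself does not violate the model, as pupils may really have diverged.

Your coauthor has a case if a shift specific to the programme arm survives in the observed responses. Otherwise, report any remaining shift as measurement non-invariance of uncertain cause.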